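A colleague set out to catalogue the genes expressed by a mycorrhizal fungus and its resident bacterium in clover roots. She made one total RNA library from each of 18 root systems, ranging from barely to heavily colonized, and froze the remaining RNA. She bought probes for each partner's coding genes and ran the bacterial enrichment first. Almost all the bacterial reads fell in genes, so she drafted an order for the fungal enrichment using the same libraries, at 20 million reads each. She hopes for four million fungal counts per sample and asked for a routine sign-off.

The detail that matters is that the fungus is a eukaryote, while the only evidence that these total RNA libraries capture well comes from a bacterium. Leaving rRNA off a probe panel does not guarantee that it washes away. For a eukaryote it can remain as a mass of multimapping reads, leaving only a fifth to a third of mapped reads countable. The barely colonized roots are likely to suffer most, and their catalogues would lack weakly expressed genes.

I recommend these changes.

1. **Return to the frozen RNA.** Make poly(A)-selected libraries for fungal capture, which should make about half the fungal reads countable. Keep the existing libraries for the bacterium. Use total RNA for the fungus only if material runs short or the transcripts sought lack tails.

2. **Audit the probes.** They should come from the annotation used for counting, because unbaited genes largely disappear. Screen them against target and clover rRNA, and exclude supposed coding genes that overlap rRNA. The cause of the carryover is unsettled, so this cannot stand in for step 1.

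3. **Redo the order.** Required reads equal desired counts / (target-mapped fraction × coding fraction). Start with coding fractions of 0.9 for the bacterium, 0.45-0.55 for the selected fungus and 0.2-0.3 for the unselected fungus, taking the low end for sparse colonization. Supposing 25% of reads are fungal, her present order yields only one million counts. At 50% fungal and 0.45 coding, it yields 4.5 million. Add an allowance for duplicates.

4. **Pilot the least colonized root.** These planning values rest on little evidence, and not every lab sees the problem. Map to clover, fungus and bacterium together, then measure target-mapped, coding, multimapping and rRNA fractions. Keep multimappers, because discarding them conceals repeated rRNA loci. Recalculate depth, and consider rebuilding any total RNA library dominated by rRNA.

5. **Subsample the finished data.** If the number of detected genes is still climbing at full depth, the catalogue is incomplete.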